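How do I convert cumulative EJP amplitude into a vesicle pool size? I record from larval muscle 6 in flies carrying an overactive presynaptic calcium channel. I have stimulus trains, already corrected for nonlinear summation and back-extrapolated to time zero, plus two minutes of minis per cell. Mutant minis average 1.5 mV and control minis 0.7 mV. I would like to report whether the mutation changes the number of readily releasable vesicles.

**Best answer:** Divide the intercept by the single-vesicle amplitude, which you haven't yet measured. Your mutant minis may contain several vesicles, so using them could halve the apparent pool. They can stay inflated even after TTX or calcium removal eliminates giant events.

Instead, stimulate without TTX and lower calcium, separately for each genotype, until about 80% of stimuli fail. Collect roughly 100 successes and use the first nonzero peak of their amplitude histogram as your divisor. Evidence for multivesicular minis is indirect, so check that this peak holds still when calcium drops further.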